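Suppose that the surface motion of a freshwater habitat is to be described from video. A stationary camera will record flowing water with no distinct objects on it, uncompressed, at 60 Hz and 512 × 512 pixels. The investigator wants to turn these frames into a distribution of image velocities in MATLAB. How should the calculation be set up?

Each frame records light from a moving, changing surface. Assume that a small patch keeps its brightness and shifts as one piece by d. Linearizing gives ∇I · d + Iₜ ≈ 0 at each pixel, where ∇I is the brightness gradient and Iₜ the change between frames. Least squares over a window gives the Kanade-Lucas-Tomasi step:

d = −(Σ∇I∇Iᵀ)⁻¹ Σ∇I Iₜ.

An image pyramid repeats this from coarse to fine. Successive positions yield image velocity, v(t) = x(t+1) − x(t), and tracking back again yields a return distance, the forward-backward error.

The settings come from experience rather than this algebra. On such water, the usual 31 × 31 window and three levels produce large false jumps, while an error limit of 0.25 pixels discards most tracks. Enlarging the window and dropping to one level together reduce jumps at the expense of speed, though either change might be responsible. Raising the limit preserves more tracks without correcting them, and 8 pixels is serviceable, though not shown to beat intermediate limits.

Accordingly, run PointTracker with a 129 × 129 window, one level and an 8-pixel limit.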